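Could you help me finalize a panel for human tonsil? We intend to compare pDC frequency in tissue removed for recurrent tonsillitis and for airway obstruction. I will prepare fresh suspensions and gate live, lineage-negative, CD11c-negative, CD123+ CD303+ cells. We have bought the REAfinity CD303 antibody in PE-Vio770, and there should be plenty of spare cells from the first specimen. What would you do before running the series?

Use those spare cells to check that the CD303 signal is specific. In cultures derived from cord blood progenitors, CD123-intermediate cells give a largely false signal unless well blocked, which inflates the gate you describe. Your antibody does this too, despite its engineered Fc. It hasn't been established that tonsil cells behave this way.

Prepare aliquots with no block, your normal block, human IgG alone, TruStain FcX alone, and IgG with TruStain. Add a sixth with IgG and True-Stain Monocyte Blocker, because your conjugate needs both for a significant reduction in those cultures. Titrate the IgG, as preparations vary.

Stain all six with the full panel, then compare CD303 separately in CD123-high and CD123-intermediate cells. A control that leaves out CD303 antibody cannot show its unwanted binding.

If intermediate staining survives every block, sort those cells and measure CLEC4C mRNA before accepting them. If it falls while the high cells stay bright, run both patient groups with the block that achieved this, and record the affected cells as CD303-negative.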